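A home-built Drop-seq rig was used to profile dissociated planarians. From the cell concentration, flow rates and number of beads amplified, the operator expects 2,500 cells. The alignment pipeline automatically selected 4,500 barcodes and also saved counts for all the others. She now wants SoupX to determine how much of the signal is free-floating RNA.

SoupX estimates contamination roughly as a cluster's out-of-place marker counts divided by the counts pure ambient RNA would give. Beads that met no cell score near one, so admitting them can inflate the estimate severalfold. They also capture few UMIs, so look for a separate low histogram peak.

If it appears, keep the top 3,000 barcodes, 20% above expectation, adding more until some of that peak shows. Cut at this library's trough, sparing populations with distinctive markers, then recluster and estimate using all raw barcodes for background. This extends to Drop-seq by reasoning, so check that nearby caps agree.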